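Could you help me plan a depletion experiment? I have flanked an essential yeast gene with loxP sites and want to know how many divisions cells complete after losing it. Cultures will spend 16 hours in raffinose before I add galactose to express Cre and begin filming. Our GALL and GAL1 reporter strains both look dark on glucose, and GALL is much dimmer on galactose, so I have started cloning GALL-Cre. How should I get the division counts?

Change the Cre driver first. Cells that excise overnight will have used up some divisions before filming, making your counts too low.

Use single-copy, full-length GAL1. Although GALL gives roughly a fiftieth of its induced output, it is leakier in raffinose, probably because it lacks one of the paired Gal4 sites needed for complete Gal80 repression. Your glucose readings conceal this because Mig1 adds repression there.

To confirm the choice, grow single-copy reporter strains, without degrons, to steady state in raffinose. Subtract the fluorescence of reporter-free cells in that medium, then divide by the similarly corrected signal of fully induced GAL1. Check induction speed and uniformity separately with a destabilized reporter.

Keep the Cre strain on glucose. Since dark cells can still recombine, measure the excised fraction after the 16 hours and in an uninduced culture at the end of filming. If it is too high, shorten the raffinose step or use hormone-regulated Cre. Then give a galactose pulse, establish when excision occurs, and count divisions from there.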